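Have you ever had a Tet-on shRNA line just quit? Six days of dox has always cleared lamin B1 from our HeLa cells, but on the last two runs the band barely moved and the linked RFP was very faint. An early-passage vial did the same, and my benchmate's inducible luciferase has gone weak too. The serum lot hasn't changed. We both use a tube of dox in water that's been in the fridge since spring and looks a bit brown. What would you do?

I'd throw out that dox and make it fresh. Doxycycline degrades in water over weeks in the fridge, and browning is a sign of breakdown. It also explains why two different inducible systems faded together and why an early-passage vial didn't help. Your line is very probably fine.

1. Dissolve doxycycline hyclate at 1 to 10 mg/ml in water, filter sterilise, and freeze single-use aliquots at -20°C, protected from light. The powder should be yellow and the solution clear yellow. If the powder is dark or damp, borrow or buy some more.

2. Before committing to another six days, set up wells with no dox, old dox and fresh dox at your usual concentration. Have your benchmate do the same, since luciferase should give an answer overnight. Your RFP should be obvious by 24 to 48 hours, and recovery with fresh dox alone settles it.

3. Start the real knockdown alongside that test to save time. Use your previous working dose, typically 0.1 to 1 µg/ml, and replace the medium with fresh dox every 48 hours, since it also decays in culture. Keep the full six days and keep the cells dividing, because lamin B1 is long-lived and clears largely by dilution. Include an uninduced sample on the blot.

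If fresh dox doesn't restore either reporter, try an aliquot that's currently working in another lab, with a range from 0.1 to 2 µg/ml in freshly made medium. Then test both lines for mycoplasma and check any other shared reagents. If the luciferase recovers but your RFP stays faint or patchy, silencing becomes worth considering, and I'd reselect an early vial with the appropriate antibiotics or sort the bright cells after a short induction.

Don't compensate by adding more of the old stock, as its potency is unknown and the breakdown products may be toxic. It's also worth flagging both of your recent experiments, since induction was probably slipping before it became obvious.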